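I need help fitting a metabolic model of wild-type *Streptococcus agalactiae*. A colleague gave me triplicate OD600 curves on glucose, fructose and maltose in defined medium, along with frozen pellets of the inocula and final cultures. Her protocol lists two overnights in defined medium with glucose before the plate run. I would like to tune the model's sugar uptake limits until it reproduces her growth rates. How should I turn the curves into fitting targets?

Curves like these record the growth of whatever population emerges from preculture. In defined medium, one to three overnights can enrich *S. agalactiae* mutants of *fabT*, the fatty acid synthesis repressor gene. Fitting straight away could therefore build mutant growth into your wild-type uptake limits. This selection is known from only one background and recipe, and its effect on sugar comparisons is unmeasured, so test the pellets first.

Sanger sequence *fabT* from each whole pellet and compare it with the stock. At double peaks, estimate the mutant fraction as mutant height/(mutant height + wild-type height). Overlapping traces suggest a frameshift. Clean reads support using the curves, though they can miss variants under about 15–20% each.

If mutants appear, request new curves. Have three colonies precultured only in Todd Hewitt, washed twice at mid-log phase in sugar-free defined medium, and inoculated at OD600 0.05, with a no-sugar control and the same sequencing.

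For each accepted curve, omit the first one or two doublings and fit the linear region of ln(OD) against hours. Those slopes are your targets.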